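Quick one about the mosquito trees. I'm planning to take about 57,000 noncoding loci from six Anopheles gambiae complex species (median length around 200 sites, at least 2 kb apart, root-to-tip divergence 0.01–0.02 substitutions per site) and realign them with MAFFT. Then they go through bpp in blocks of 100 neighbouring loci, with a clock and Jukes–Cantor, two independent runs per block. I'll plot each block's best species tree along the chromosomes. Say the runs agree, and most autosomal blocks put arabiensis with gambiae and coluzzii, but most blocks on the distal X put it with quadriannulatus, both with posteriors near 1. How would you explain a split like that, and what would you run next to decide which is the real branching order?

If the final tree were wrong despite agreeing runs and high posteriors, the fault would probably lie in an assumption both runs share, since agreement tests only convergence.

One candidate is Jukes–Cantor, which ignores base composition and rate variation. However, at pairwise distances of about 0.02–0.04, repeated substitutions are rare, and richer models would change distances by roughly a few percent. Such close relatives also have similar base composition. That is very unlikely to produce opposite, strongly supported trees in different regions.

The consequential assumption is the absence of gene flow. The coalescent accommodates incomplete lineage sorting, so this should not consistently reverse 100-locus blocks by region. Introgression can, and bpp will confidently report it as branching order. A genome-wide majority vote would then mislead.

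The likeliest explanation is that the distal X preserves the species history, with arabiensis sister to quadriannulatus, while the autosomes record introgression between arabiensis and the gambiae–coluzzii lineage. These species overlap geographically and produce fertile hybrid females, whereas the X carries hybrid incompatibilities and fixed inversions that resist exchange.

Next, fit both trees with introgression or migration in bpp, allowing each direction and separate rates for X and autosomes, and treating 2La separately. Compare marginal likelihoods and divergence times, scaling for regional mutation rate. If the X is right, the autosomal arabiensis–gambiae split should be younger than the arabiensis–quadriannulatus split on the X. Finally, simulate under each fitted history to see which reproduces both regional patterns.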